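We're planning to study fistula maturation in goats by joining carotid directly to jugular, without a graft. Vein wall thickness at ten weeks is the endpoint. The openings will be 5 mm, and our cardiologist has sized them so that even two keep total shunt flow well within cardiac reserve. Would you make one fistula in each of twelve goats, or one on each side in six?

Heart failure is the usual objection to a second shunt, but your sizing already addresses it.

What concerns me is provoking remodeling in both outlets of the same compartment. While one stays healthy, it can make up for a constriction in the other. Once both constrict, congestion depends on whatever collateral capacity the individual happens to have.

With carotid-to-jugular grafts, whether engineered or ePTFE, goats can develop stenosis of both jugulars in about four weeks and be lost to brain edema. Direct fistulas also tend to narrow near the junction, so I suspect yours could do likewise, removing the animals with the thickest vein walls before week ten. That is an extrapolation, and even the graft findings are mixed across labs.

I'd use twelve goats, randomizing the side and keeping one jugular untouched as a reserve. Check the suspicion by following the first few beyond four weeks, with weekly images of both veins. Agree on neurological humane endpoints beforehand. Should both veins narrow, consider the brain before the fistula: arrange prompt veterinary review, and treat ataxia, blindness or head swelling as an emergency.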